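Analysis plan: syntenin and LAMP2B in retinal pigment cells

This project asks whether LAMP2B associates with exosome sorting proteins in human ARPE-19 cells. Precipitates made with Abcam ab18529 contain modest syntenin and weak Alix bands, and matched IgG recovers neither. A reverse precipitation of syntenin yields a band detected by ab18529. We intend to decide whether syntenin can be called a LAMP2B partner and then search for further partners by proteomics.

The first priority is to probe the ab18529 eluate specifically for LAMP2A and, if it is there, repeat the pulldown in LAMP2A-knockout cells. This antibody can bring down considerable LAMP2A, an isoform associated with Alix and CD63, so syntenin could be arriving with it. IgG cannot expose this, and our reverse precipitation relies on the same doubtful antibody.

The work will proceed in five stages.

1. Prepare matched captures. Equal portions of a 0.5% NP-40 lysate will receive ab18529, anti-LAMP2A ab18528, pan-LAMP2 or matched IgG, followed by 0.15% NP-40 washes.
2. Identify what was caught. Each eluate will be blotted with both isoform antibodies and for syntenin, Alix and CD63. LAMP2A in the ab18529 lane means mixed capture. Pan-LAMP2 staining cannot decide this because the isoforms migrate together.
3. Estimate LAMP2A's contribution. Unsaturated bands on the same membranes will give a syntenin-to-LAMP2A ratio for each isoform pulldown. Comparable values would point to LAMP2A alone, but only tentatively, since tail antibodies can dislodge partners.
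4. Remove LAMP2A. If capture is mixed, we will disrupt exon 9A, check that inputs retain LAMP2B and syntenin, and precipitate again. Our fallback is tagged LAMP2B expressed near endogenous levels with its tail free.
5. Apply the decision rule. Syntenin qualifies if recovery continues without LAMP2A and stops without LAMP2B. Disappearance in the LAMP2A knockout will be scored as LAMP2A dependence.

Should proteomics have to use unedited cells, an ab18528 sample will run alongside. Proteins favoring ab18529 will remain candidates, shared proteins will receive no assignment, and common luminal peptides will count only as total LAMP2. Our report will disclose any LAMP2A recovery.

Stages 3 to 5 have not been validated, and the concern rests on qualitative evidence from one human cell line. We will test our lot for true cross-reactivity by asking whether it recovers LAMP2A from LAMP2B-null cells.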